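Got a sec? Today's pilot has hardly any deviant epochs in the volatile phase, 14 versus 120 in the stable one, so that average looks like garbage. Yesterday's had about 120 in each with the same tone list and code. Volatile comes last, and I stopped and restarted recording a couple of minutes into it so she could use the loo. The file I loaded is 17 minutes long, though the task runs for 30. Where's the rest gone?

It's almost certainly in a second file created when you restarted. Seventeen minutes fits 15 of stable plus two of volatile, and so do your 14 deviants.

- Sort the recording computer's data folder by time and look for a file about 13 minutes long, possibly with a suffix or default name. Check the default save folder too.
- If it's there, load both and join them (mne.concatenate_raws or EEGLAB's pop_mergeset), keeping the boundary marker so filters and epochs don't span the gap. Expect about 120 volatile deviants, fewer if the tones ran on during the break.
- If it isn't, you may have resumed viewing without saving, and you'll need to rerun.

Drop the first ten or so tones after the restart, while the standard becomes established again.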